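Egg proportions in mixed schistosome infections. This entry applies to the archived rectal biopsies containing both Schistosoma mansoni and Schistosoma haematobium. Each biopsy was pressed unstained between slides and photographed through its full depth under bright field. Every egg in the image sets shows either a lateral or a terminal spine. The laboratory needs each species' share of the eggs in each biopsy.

Calculate each share by dividing that species' count by the sum of both counts.

That calculation can mislead when each species is made visible by its own rRNA probe. One probe may miss more parasites than the other, so the sum must be checked against a genus-wide probe. Here the eggs are seen directly in one unstained preparation, and all can be identified by shape. No probe determines which eggs enter the count, so a genus stain is unnecessary.

1. Outline the tissue and record its area. Both species must be counted in the same material for their numbers to be comparable.

2. Work across the whole outline in a fixed pattern, examining every focal plane. Eggs occur in clusters, so selected fields may misrepresent the biopsy.

3. Mark each egg once on the image. This prevents counting it again in a neighbouring plane or field.

4. Score eggs with a lateral spine as S. mansoni, giving count A, and those with a terminal spine as S. haematobium, giving count B. Scoring both in one pass keeps the search effort equal.

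5. Report A/(A + B) and B/(A + B). Every egg belongs to one of the two counts, so their sum is the proper denominator.

6. Include the raw counts and tissue area, because a percentage from a few eggs is imprecise. When summarizing across patients, treat the patient as the unit, since eggs in one biopsy are not independent observations.

7. Describe the result as the share of eggs at the sampled site. The species deposit eggs in different places, so a rectal biopsy does not give their shares of the whole infection or show that they compete.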